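Measuring sperm fluorescence is meant to identify marmosets that carry a fluorescent transgene. Yet a carrier's brother can have glowing sperm with no detectable transgene in them. Littermates swap blood stem cells before birth, and sibling-derived immune cells possibly deposit the protein, though the evidence is thin.

PET scanning is meant to locate injected cells tagged with a radioactive metal. Dying cells shed the metal, which lodges in bone, so scans exaggerate how many cells have settled there.

Both methods can detect a marker that has parted from the thing it represents.

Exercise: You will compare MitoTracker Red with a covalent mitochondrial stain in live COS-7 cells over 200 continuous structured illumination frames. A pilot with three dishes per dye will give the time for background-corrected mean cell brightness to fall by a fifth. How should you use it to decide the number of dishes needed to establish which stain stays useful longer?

Solution: The calculation would rest on total signal, which stands for the target only while the marker stays there. Like the dying cells, illuminated mitochondria shed their label. Like bone, the endoplasmic reticulum collects it. MitoTracker Red therefore keeps the cell bright, sometimes brighter than at first, as its mitochondria fade. The pilot difference could have the wrong size or sign, and more dishes would only make that error more precise.

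First obtain the right endpoint. In each frame, make a fresh mitochondrial mask that excludes reticulum, and measure the mean within it (M), in cytoplasm outside a slightly dilated mask (O), and in background (B). Plot M − B, normalised to frame one, beside the whole-cell equivalent. Score redistribution as (O − B)/(M − B), and swelling as frames to 125% width. Then calculate replication from the between-dish variation in frames to 20% mitochondrial loss.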